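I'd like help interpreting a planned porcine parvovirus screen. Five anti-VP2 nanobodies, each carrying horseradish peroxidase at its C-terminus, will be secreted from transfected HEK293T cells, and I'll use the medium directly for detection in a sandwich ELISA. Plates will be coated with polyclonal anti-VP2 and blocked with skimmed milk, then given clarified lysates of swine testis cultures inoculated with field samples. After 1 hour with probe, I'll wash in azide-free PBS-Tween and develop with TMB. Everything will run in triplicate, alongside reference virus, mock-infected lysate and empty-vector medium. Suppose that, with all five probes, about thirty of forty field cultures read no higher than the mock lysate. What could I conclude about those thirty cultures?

If the thirty negatives were wrong despite good controls, the fault would have to lie in something the reference virus does not share with the field cultures. Peroxidase is roughly three times the mass of a nanobody and could conceivably obstruct binding or disturb folding. However, the C-terminus lies at the opposite end of the domain from the binding loops, and a disabled probe would also miss the reference virus. A good reference signal with each probe, together with about ten reactive field cultures, disposes of this concern.

Antigenic variation could escape that control, since a field capsid might lack an epitope present on the reference strain. The five nanobodies could also share an epitope. Even so, VP2 is well conserved within classical porcine parvovirus (PPV1), and capture is polyclonal, so escape from all five probes in three quarters of the cultures is unlikely. The distantly related porcine parvoviruses should be regarded as outside the assay's scope.

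The step least visible to the controls is growth from the field inoculum. The virus needs dividing cells, and field material may contain neutralising antibody or virus that has lost infectivity, particularly if it comes from mummified fetuses. This could plausibly affect some samples. It would, however, leave those cultures with little antigen, so the ELISA would still describe them correctly. A productive infection makes abundant capsid and should read well above mock.

Provided the reference virus is clearly positive and the negative controls are low, the thirty cultures can be reported as negative for PPV1 VP2 at the assay's detection limit, most likely because little or no virus grew in them. This does not establish that the source animals were uninfected. That further claim would need PCR on the original samples, with blind passage in dividing cells if recovery of scarce infectious virus matters.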